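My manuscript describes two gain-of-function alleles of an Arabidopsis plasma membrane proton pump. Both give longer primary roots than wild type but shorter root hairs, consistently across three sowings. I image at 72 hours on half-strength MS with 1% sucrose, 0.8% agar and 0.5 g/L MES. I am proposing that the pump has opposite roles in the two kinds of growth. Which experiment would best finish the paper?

Repeat the comparison with 10 mM MES beside your standard plates. Activated roots can acidify your current medium enough to cut hair growth short while primary roots still grow well. Stronger buffering can reverse the hair ranking, which repeated sowings on one recipe cannot reveal.

Per litre, use 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES in total. Bring it to pH 5.7 with KOH, add 8 g agar and autoclave. Consider matching potassium in the standard plates, because activated lines are sensitive to it.

Sow all genotypes on both media together and image at 72 hours. Test the genotype-by-buffer interaction using plate means. Include wild type on a series from pH 5.7 to 5.0 to see what acidity alone does.

If the mutants match or exceed wild type at 10 mM, revise your proposal, though longer hairs would not prove wall loosening. If they stay short, check whether the agar still acidifies. No optimum concentration is established, so you may need more MES, provided wild type grows normally.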